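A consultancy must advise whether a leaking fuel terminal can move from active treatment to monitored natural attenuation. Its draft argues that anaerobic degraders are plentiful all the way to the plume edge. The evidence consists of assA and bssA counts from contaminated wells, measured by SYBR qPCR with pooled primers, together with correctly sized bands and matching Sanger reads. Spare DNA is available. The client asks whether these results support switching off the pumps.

**Question 1. Can the recommendation rest on the present counts?**

It cannot, because they may exaggerate the degrader population. Pooled primers can amplify unrelated DNA, which SYBR registers along with the target. Fragments of similar size run together, and Sanger sequencing overlooks numerous rare products. The apparent population at the plume edge could therefore be largely background. For now, the draft should give apparent copies and warn of non-specific amplification. Because extraction losses and missed variants push the other way, the values are not strict maxima.

**Question 2. What would make the counts usable?**

The essential work is to measure uncontaminated wells at the terminal and to deep-sequence products from those wells and from high-count and low-count wells. Values close to the clean wells do not demonstrate enrichment.

Attach adapters to every primer, preserving the proportions used for qPCR. Merge the reads, filter for quality, and group them at about 97% identity. Search a general nucleotide database, beginning with a requirement of 70% identity and coverage against a known target. Inspect annotations for other genes, and confirm candidates in a tree containing verified references and an outgroup such as pyruvate formate lyase.

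Sort clusters into target, off-target, and unresolved groups. For every sample, find f = target reads / total quality-filtered reads, then repeat with unresolved reads treated as target. Multiply the apparent count by each value. This tests robustness but is not a validated correction, since purification and reamplification change the mixture.

**Question 3. How should the outcome shape the advice?**

If f is low, or edge wells no longer stand above adjusted background, withhold the claim, redesign primers from confirmed local sequences, and retest. If f is high and the difference persists, the data support degradation potential. That alone cannot justify stopping treatment, so seek evidence of activity by measuring alkylsuccinates and benzylsuccinates. These need not coincide with the genes, and degradation can occur where either goes undetected.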